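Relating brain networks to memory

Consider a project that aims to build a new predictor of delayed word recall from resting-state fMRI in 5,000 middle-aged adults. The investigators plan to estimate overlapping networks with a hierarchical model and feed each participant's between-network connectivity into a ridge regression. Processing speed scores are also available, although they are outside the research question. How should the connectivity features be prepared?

The features depend on the number of modes, so settle that first. A small number looks safe, yet in cohorts of this size 100–150 modes can give connectivity that is far more similar across people than 25 do. Removal of spurious edges is one possible reason, and shrinkage toward the group prior is another. The more consistent features therefore need not predict better.

A workable, though unproven, procedure starts by smoothing to 5 mm FWHM and fitting both 25 and 100 modes with stochastic PROFUMO. The classic version can eliminate all but about 40, and switching versions does not ensure survival. Count the non-empty, non-artefactual modes at group and subject level, reading subject-to-group map similarity below about 0.1 as noise and above 0.99 as reversion to the prior.

Pair the maps, keeping matched modes, added modes and all edges among them. Calculate Fisher-transformed partial correlations with a Tikhonov parameter of 0.01. Compare cross-validated prediction of processing speed, which leaves recall untouched by the selection. Build the memory predictor on the winning fit.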